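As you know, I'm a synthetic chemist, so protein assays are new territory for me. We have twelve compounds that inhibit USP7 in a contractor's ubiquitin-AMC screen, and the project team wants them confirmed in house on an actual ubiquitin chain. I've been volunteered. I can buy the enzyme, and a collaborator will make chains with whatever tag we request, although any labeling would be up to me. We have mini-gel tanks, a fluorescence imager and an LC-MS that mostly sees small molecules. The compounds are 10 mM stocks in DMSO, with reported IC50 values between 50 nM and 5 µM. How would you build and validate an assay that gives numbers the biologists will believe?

I'd use a gel assay that follows fluorescent K48 diubiquitin being cut to monoubiquitin. Buy full-length USP7, since the isolated catalytic domain is much less active. Ask for about 2 mg of chain with the proximal ubiquitin's last glycine replaced by cysteine. This gives you one labeling site and avoids a C-terminal tag that USP7 could clip off.

Reduce the chain, desalt into HEPES at pH 7.2, and add three equivalents of a maleimide dye that suits your imager. After two hours in the dark, quench with DTT and desalt again. Your LC-MS can confirm labeling with a C4 column and charge deconvolution. Freeze aliquots at −80 °C.

Run 20 µL reactions at 25 °C in 50 mM HEPES pH 7.5, 100 mM NaCl, 2 mM fresh DTT, 0.01% Tween-20 and 0.1 mg/mL BSA, with 0.5 µM chain. First try 1 to 20 nM enzyme over an hour and choose conditions giving 20 to 30% cleavage. Aim for 10 nM or less so that enzyme concentration doesn't limit your best IC50 values. Keep the enzyme on ice, dilute it fresh and don't vortex it.

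Make ten threefold compound dilutions in DMSO, starting at 100 µM final, with 1% DMSO throughout. Preincubate with enzyme for 30 minutes, add chain, and stop with SDS sample buffer. Run unboiled on 4 to 12% Bis-Tris gels in MES buffer and image without saturation. Calculate product as a fraction of each lane's total signal, which cancels loading errors, then fit a four-parameter curve.

The biologists will want three independent runs, DMSO and no-enzyme controls on each gel, and a reference inhibitor such as FT671. Check compound purity, then retest hits against USP2 and with glutathione replacing DTT, since nonspecific electrophiles and redox cyclers are common false positives. Severalfold shifts from the AMC values are normal.

If labeling proves troublesome, use 2 µM unlabeled chain and SYPRO Ruby staining, which also checks for dye artifacts.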